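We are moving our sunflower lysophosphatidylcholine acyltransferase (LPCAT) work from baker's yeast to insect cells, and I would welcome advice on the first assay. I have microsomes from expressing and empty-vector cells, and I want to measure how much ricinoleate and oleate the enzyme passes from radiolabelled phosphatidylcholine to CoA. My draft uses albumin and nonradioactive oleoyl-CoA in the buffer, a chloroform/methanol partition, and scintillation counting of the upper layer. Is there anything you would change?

Yes, I would collect the lower layer and the protein too. In yeast microsomes, ricinoleoyl-CoA has about five times the hydrolysis rate of oleoyl-CoA, and albumin preserves little except the oleoyl product. Nearly all released ricinoleate reaches the chloroform as free acid, even with nonradioactive acyl-CoA present. Insect membranes may differ, so they need their own test.

1. Expose each acyl-CoA to your empty-vector microsomes at the intended albumin concentration and measure how much remains.
2. After the transfer assay, isolate and count each free acid from the lower layer by thin-layer chromatography.
3. Give the upper layer and precipitated protein three chloroform washes. Saponify, acidify, extract, separate and count their fatty acids.
4. Sum acyl-CoA and free acid dpm for each acyl group, subtract the matching empty-vector sum, and divide by specific radioactivity. That subtraction also allows for the host's own LPCAT.
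5. Include tubes where dithionitrobenzoic acid exceeds free thiols, mopping up CoA. Both products should drop to traces. Persistent free acid suggests phospholipase action and should not be reported as transfer.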